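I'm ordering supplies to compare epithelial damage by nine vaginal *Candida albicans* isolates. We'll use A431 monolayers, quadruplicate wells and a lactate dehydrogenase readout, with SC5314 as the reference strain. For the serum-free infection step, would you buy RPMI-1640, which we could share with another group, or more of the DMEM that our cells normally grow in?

You are choosing one condition for ten strains that needn't share preferences, and those furthest from their optimum will look feebler than they are. Antibody testing has a similar trap: pre-incubation on ice lets one antibody block the human protein BAK, but the slower-binding mouse version needs warmth and can be wrongly scored as unrecognised.

SC5314 is your human protein, the control that succeeds where others can't. In DMEM it could cause clear damage while your isolates falsely appeared harmless.

Most vaginal isolates barely form the hyphae needed for damage in serum-free DMEM, so order phenol red-free RPMI-1640 and use it without serum. Starve the monolayers in it overnight, suspend the yeasts in it too, and infect for 24 hours at one yeast per 100 epithelial cells.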